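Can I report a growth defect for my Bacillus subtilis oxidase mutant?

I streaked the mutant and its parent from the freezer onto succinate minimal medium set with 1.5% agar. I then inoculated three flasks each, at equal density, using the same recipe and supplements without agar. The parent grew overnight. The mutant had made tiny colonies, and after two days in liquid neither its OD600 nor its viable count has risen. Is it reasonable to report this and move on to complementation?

Yes, report it as a defect in that broth. A respiratory mutant can misleadingly fail when moved straight from rich agar into defined liquid, as happens with Bordetella bronchiseptica retaining only Cta1. The remedy there is a passage on the solidified broth. Your colonies already came from exactly that medium, so there was no nutritional switch, and another plate would add nothing. With matched inocula, a healthy parent and counts that agree with turbidity, the ordinary reading stands. State your culture conditions and complement the deletion to confirm that it is responsible.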